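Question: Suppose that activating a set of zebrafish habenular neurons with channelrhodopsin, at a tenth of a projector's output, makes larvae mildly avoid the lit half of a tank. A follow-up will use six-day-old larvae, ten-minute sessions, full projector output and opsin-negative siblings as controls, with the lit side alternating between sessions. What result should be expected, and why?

Model answer: A preference for one end of the tank is the obvious confound, but alternating the lit side cancels it.

The harder issue is that the prediction extrapolates across a tenfold change in input. When many interacting stages lie between input and outcome, more input can enlarge the outcome, erase it or turn it around.

Here light acts through an opsin, a membrane and a brain network, and the larva can also see it. In certain fly neurons, activation effects on preference change sign with intensity. The mechanism is unidentified and the examples are few, so this gives grounds only to suspect the same in fish. Stronger avoidance is possible, but so are indifference and attraction. Someone counting on the first could wrongly dismiss the mild avoidance as a fluke, or relabel the neurons as rewarding.

An optogenetic effect need not grow with brightness, and its absence at full output would not refute its presence at a tenth. The follow-up should retain the 10 percent condition within a wider series, such as 1, 10, 30 and 100 percent, changing only intensity. Each level needs its own sibling controls, an irradiance measurement and a check that swimming is normal. Calculate the difference from siblings at each level, with a confidence interval, and test the genotype-by-dose interaction to learn whether the effect really changes with brightness.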